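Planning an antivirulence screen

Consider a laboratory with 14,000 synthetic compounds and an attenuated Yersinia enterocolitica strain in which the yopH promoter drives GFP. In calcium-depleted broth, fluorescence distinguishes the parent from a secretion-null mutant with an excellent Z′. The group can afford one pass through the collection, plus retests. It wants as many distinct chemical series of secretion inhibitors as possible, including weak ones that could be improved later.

The single pass should be spent measuring secreted protein. Fluorescence falls when a secretion block feeds back on transcription, and this appears to take inhibition of around 70% or more. Series that inhibit by 30–50% may therefore leave no trace, however lenient the cutoff. Measuring transcripts by qPCR has the same weakness, and relief of low-calcium growth arrest is another indirect signal of unproven value here.

1. Compare each candidate readout with secretion gels across titrations of known inhibitors, one of them partial. The excellent Z′ establishes sensitivity only to total inhibition. Evidence for the feedback threshold is sparse and the miss rate is unknown, so a reporter that tracks partial inhibition in this test remains usable.

2. Assay the entire collection with a YopM–β-lactamase fusion. Dispense 25 µl of culture, pregrown at 26 °C in low calcium, into 384-well plates. Incubate with about 50 µM compound for two hours at 37 °C and centrifuge. Add 10 µl of supernatant to 10 µl of nitrocefin (500 µg/ml), wait 30 minutes, and record absorbance, A, at 490 nm.

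3. Taking cell density into account, compute inhibition as 1 − (A_compound − A_null)/(A_vehicle − A_null). Base the cutoff on replicate scatter, aiming to resolve about 30%. Retain repeatable hits even if GFP is normal.

4. Discard toxic compounds and β-lactamase inhibitors. Verify the remainder on gels of native secreted proteins, examining both translocators and effectors.

5. Classify hits by expression. Repeat any decrease at 37 °C in high calcium, where the apparatus assembles without secretion feedback, using an lcrF deletion to demonstrate room for a further fall. An effect that disappears suggests feedback. One that persists suggests action on expression and calls for checks of unrelated genes and virulence plasmid copy number.

6. Measure translocation into host cells and inspect them for damage. Inhibitors acting solely on translocation escape both broth assays and require a primary screen in cells.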